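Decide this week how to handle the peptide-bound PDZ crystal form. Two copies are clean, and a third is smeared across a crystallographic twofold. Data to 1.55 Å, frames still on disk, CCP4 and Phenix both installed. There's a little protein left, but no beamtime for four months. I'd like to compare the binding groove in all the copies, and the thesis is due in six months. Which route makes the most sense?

I'd use the data you have, spend two days testing the symmetry, and then, unless a lower space group resolves the third copy, model it at half occupancy. Base the groove comparison on the two clean copies, which should be ample for the thesis.

Start by inspecting the frames for weak spots or streaks between the indexed reflections, since a missed doubled cell can mimic disorder. Then reprocess in the subgroups lacking that twofold, including P1 if completeness allows, and run Pointless and Xtriage. Place only the clean copies and see what comes back in the difference map.

- If a larger cell or lower symmetry shows one clear orientation, refine there. This is the best outcome, because the third groove becomes usable.
- If the intensity statistics suggest twinning, try twin refinement in the subgroup. Judge it by the map, because twin refinement can lower R factors even when it's unjustified.
- If both orientations persist without twinning, keep the current space group. Fit a clean copy as a rigid body at occupancy 0.5 and let symmetry generate the other orientation. Restrain it to a clean chain, use isotropic B factors, and check that it isn't being repelled by its own mate.

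Carry your free reflections into any subgroup by symmetry expansion, so that the comparison stays fair.

If the overlapping groove needs rebuilding, try a temporary doubled cell with the orientations alternating at full occupancy, provided the symmetry allows clash-free packing. Reindex, keep the translated clean chains identical, and extend the free flags to the unmeasured reflections, so that REFMAC5 fills them with calculated values and separates the densities. This is unproven at half occupancy and the map flatters the model, so collapse to the true cell to check Rfree and difference density, and deposit that version.

For the analysis, superpose on the domain core and note any crystal contacts near each groove. Include the third peptide only if an omit map in the true cell supports it, and compare only its overall placement, because restrained side chains will largely echo the reference chain.

Meanwhile, put the remaining protein into a small seeded screen around the current condition, perhaps with additives, and freeze anything promising. A new form becomes the priority only if the two clean grooves disagree or are distorted by packing. Otherwise, treat the beamtime as a bonus, since it leaves just two months before submission.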